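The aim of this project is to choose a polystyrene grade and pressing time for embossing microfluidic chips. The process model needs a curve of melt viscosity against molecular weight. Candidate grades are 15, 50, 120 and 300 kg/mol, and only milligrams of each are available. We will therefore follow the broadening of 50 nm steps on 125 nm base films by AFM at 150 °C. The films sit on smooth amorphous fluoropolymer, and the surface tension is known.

Step profiles broaden because surface tension drives the melt both to shear and to slide over its support. Sliding is weaker in slow levelling than in dewetting, probably because some chains stay adsorbed, but it can still carry most of the flow. Here the slip length b plateaus near 300–350 nm above roughly 100 kg/mol, on a scale set by monomer size times monomers between entanglements. Tens of nanometres applies only to our shortest grade.

1. We will estimate b from N, the molecular weight divided by 104 g/mol, using b_ideal = aN[1 + (N/Ne)²], b* = aNe/n and 1/b = 1/b_ideal + 1/b*. We will use a = 0.3 nm, Ne = 517 and n = 0.45 as a set, because n was fitted with that Ne. The grades give about 40, 150, 295 and 340 nm.

2. We will divide no-slip annealing times by F ≈ 1 + 3b/h₀, where h₀ is the base plus half the step, or 150 nm. F is roughly 2, 4, 7 and 8. No-slip fits would understate viscosity by these factors, flattening the curve and making heavy grades look too easy to emboss.

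3. We will anneal an identical film on bare silicon beside each sample and fit it with b = 0 for v, the surface tension divided by viscosity. Fit quality alone cannot separate slip from low viscosity.

4. With v and the measured thicknesses fixed, we will fit only b on fluoropolymer by numerically solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

5. We will check for collapse against x/t^(1/4) and for the same b at a second thickness. The equation formally assumes b is much smaller than h, so b may be up to about 30% low. If scaling fails after the initial transient, we will consider a strong-slip model.

6. We will select the grade and pressing time using the silicon-derived viscosities. We will not carry b into the embossing model, since the plateau is expected to fail in faster flows.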